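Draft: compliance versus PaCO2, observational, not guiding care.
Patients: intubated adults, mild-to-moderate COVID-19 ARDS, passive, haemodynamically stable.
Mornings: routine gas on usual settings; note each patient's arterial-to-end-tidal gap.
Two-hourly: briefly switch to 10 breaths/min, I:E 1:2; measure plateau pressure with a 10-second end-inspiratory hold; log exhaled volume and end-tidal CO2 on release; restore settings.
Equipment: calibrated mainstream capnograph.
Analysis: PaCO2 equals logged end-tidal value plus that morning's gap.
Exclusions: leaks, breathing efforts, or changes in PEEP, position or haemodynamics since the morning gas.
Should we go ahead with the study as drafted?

Your PaCO2 values all depend on the morning gap still applying to the breath you log. Adding a gap to end-tidal CO2 works during steady ventilation, when each breath has about the same time to exchange gas and the same dilution from poorly perfused lung. Your exclusions protect much of that, since PEEP, position and haemodynamics are major causes of drift, while passive patients, leak exclusion and a calibrated capnograph deal with the obvious measurement faults.

But the gap is measured on ordinary breaths, and the logged value comes after a slower rate and a ten-second hold. During that hold, blood keeps delivering CO2 to the alveoli, gas mixes between regions, and CO2 diffuses up into the conducting airways. The released breath should therefore be richer in CO2, moving towards mixed venous tension in perfused regions. Its gap from arterial CO2 will be smaller and could even reverse. Adding the full morning gap then corrects for a difference the manoeuvre has already partly removed, so you would tend to overestimate PaCO2.

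Could you live with that as a constant offset? I doubt it is constant. COVID-19 ARDS can involve substantial dead space and uneven ventilation, and the effect of a hold depends on those features and on lung volume, all of which may vary with compliance. The error could therefore create or conceal the very association you are studying. Keeping the rate change brief limits the true rise in arterial CO2, but does little for this error, which develops within a single breath. And although no treatment depends on the estimate, your conclusion does.

The hold can still supply plateau pressure for compliance, because the two measurements needn't come from the same breath. I would not go ahead as drafted. Log end-tidal CO2 over several stable breaths on the usual settings immediately before each switch, add the morning gap to that value, and pair the resulting estimate with the compliance you then measure. With that amendment, go ahead.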